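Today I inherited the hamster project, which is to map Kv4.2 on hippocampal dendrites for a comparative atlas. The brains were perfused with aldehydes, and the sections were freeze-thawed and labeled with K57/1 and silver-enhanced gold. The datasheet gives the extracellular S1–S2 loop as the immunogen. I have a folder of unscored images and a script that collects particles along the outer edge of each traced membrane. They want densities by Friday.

The clone is K57/1, and in fixed rat and mouse amygdala it labels the cytoplasmic side despite its immunogen. Our script could therefore discard most of the real signal. That evidence is narrow, so I need to establish the side in hamster myself. I will score both sides of cleanly cut membranes, compare a C-terminal antibody, and check the compartment with peroxidase. Identically processed knockout mouse sections can support specificity, though only indirectly for hamster. Then I will set the script to the side I actually observe.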